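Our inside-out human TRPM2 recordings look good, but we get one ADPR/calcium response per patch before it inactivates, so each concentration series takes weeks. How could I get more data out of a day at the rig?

I'd try the pore mutant T5L, which largely removes inactivation and lets you run a whole series on one patch. Confirm key concentrations in wild type.

If you need wild type throughout:

- Keep patches in calcium-free solution until you're ready, since inactivation is fastest while channels are active.
- Use fast perfusion to step from one test concentration straight to saturation within the same response. Keep both steps just long enough to plateau, correct for decay, and pool the ratios.
- Start with five concentrations around the EC50, holding the other ligand saturating.
- Work at room temperature, with pipettes pulled in batches and fresh coverslips ready.
- Try washing with 10 mM CDTA, without magnesium or ADPR, since inactivated channels seem to trap calcium even in EGTA. Recovery is partial and recovered channels inactivate faster, so check any extra responses against fresh patches.

If you only need to rank constructs, screen in whole-cell first and save patches for the interesting ones.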